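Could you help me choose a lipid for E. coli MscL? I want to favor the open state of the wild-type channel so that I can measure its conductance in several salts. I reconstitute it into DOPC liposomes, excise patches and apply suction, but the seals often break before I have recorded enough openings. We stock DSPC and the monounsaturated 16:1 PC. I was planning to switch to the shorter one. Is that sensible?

Switch to the 16:1 PC, and keep DOPC as your reference. MscL flattens as it opens, so a thinner fluid bilayer lowers the tension needed to gate it.

That reasoning becomes unreliable in nanodiscs. There, DSPC assembled far below its melting point can favor expanded MscL, possibly because a scaffold holds too few lipids over a fixed area. Your channels are in liposome patches, with no scaffold, and your pipette supplies the tension. DSPC would give you a thick, gel-phase membrane at room temperature, which is poorly suited to these recordings.

Prepare both lipids by your existing procedure at the same protein-to-lipid ratio. Both are fluid at room temperature. Use similar pipettes and identical suction ramps, and note where openings begin in several independent preparations. Pressure is only a proxy for tension, so if you can see the patch, measure its radius of curvature r and calculate tension as ΔP × r/2, where ΔP is the pressure difference. Expect to need less suction, though still some. Once openings come comfortably before rupture, run your salt series.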